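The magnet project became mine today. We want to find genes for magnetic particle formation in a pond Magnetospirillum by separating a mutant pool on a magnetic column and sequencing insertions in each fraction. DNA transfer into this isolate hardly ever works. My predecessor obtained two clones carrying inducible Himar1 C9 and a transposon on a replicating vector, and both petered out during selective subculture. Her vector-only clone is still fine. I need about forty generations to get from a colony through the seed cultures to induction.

Forty generations is the requirement I should design around. Relative yield is (1 − p)^g, where p is the fraction lost per generation and g is the number of generations. Even p = 0.05 would leave me about an eighth of the normal yield. A little C9 made before induction could do that by wrecking the donor through excision or by interrupting essential genes. I cannot prove that happened to her clones, but remaking them would probably waste months.

The biggest gain should come from matching enzyme strength to what the cells can carry. I'll start with Himar1 E137K, leaving residue 131 as glutamine. Going by E. coli, it retains around two fifths of C9's activity, and I can afford to induce extra culture. I'll put it behind an inducible promoter plus a theophylline riboswitch, choosing the combination with the least background. That arrangement permits propagation and insertion in Chlamydia, but I have no evidence for our isolate.

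My first experiment is therefore forty or more generations under selection, next to empty vector. I'll also carry a transposon-only strain and a transposase-only strain. Decline confined to the complete system would tell me to weaken translation further or drop to the Q131R-only or wild-type enzyme. Getting colonies will not count as passing.

Next I'll test the two inducers individually and jointly, since the riboswitch could be lowering translation without responding to theophylline.

Then I can scale up, set aside an uninduced sample, induce the remainder and sequence both. I'll tally unique chromosomal junctions, because total transposon reads may mostly reflect leftover plasmid. If an insertion turns up in every induction, independent transformants will help me distinguish a favoured target from an early clone.

Finally, I'll keep merging separate inductions until sufficiently deep sequencing reveals few new sites. At that point the pool can go onto the column.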